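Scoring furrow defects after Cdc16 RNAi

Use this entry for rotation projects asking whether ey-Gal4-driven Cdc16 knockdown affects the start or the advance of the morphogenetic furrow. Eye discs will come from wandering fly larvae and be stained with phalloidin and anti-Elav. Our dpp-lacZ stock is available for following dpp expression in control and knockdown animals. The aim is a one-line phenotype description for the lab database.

1. Breed knockdown siblings with and without dpp-lacZ. One such line worsens this knockdown from poor furrow progression to no furrow. Reporter-only controls still form furrows, so they cannot expose this.
2. Use one temperature that leaves the defect partial, so worsening is visible.
3. Compare furrow presence and Elav-positive fraction, which need no reporter. Consistent differences implicate the reporter or something inherited alongside it.
4. Inspect the posterior midline in noncarriers, because a furrow and photoreceptors there demonstrate initiation. Enter their phenotype as the knockdown's own.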